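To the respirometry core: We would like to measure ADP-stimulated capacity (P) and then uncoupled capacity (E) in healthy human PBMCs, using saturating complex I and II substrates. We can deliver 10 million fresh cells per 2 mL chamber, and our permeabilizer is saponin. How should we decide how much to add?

Thanks for your request. A single addition has to suit two successive readings, and an amount chosen to maximize the first carries no guarantee for the second.

With digitonin, PBMCs give a biphasic titration on succinate and ADP, and the peak dose depresses E below P. Because the cause is unknown, we can only suspect that saponin does likewise. If so, a quick titration would make healthy cells look deficient in electron transfer.

We suggest complete runs at about five saponin doses, working down from the titration peak, each in its own chamber. Digitonin amounts won't transfer. Omit oligomycin and titrate the uncoupler gently. E above P would suggest incomplete permeabilization, while E below P, or a fall in both, would suggest excess. Select the amount at which the rates agree best while both remain high.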